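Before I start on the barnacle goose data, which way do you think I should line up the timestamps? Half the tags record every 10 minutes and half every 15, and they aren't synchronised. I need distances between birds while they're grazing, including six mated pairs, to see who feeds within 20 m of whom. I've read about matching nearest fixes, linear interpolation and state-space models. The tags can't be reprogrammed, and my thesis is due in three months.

I would use linear interpolation over short gaps, restricted to grazing bouts. Grazing geese walk slowly, so straight lines are a reasonable approximation, and you can have it running within days.

For each pair, keep one bird's real fixes and interpolate the other to those times, using the 10-minute tag for interpolation where possible. Drop intervals with missing fixes, roosting or flight. A step over roughly 150 m is a starting cutoff, but check your step-length histogram. Then calculate the proportion of shared grazing observations within 20 m, thinning to one per half hour so that tag combinations are comparable.

Nearest-fix matching within a minute or two makes a good cross-check on each pair's rate, though some pairs will have few or no matches. State-space models are worthwhile when location error is large, but fitted to each bird separately they won't recover coordinated movement. They can also shift birds off their recorded positions, which may erase real contacts between mates, so I'd skip them on your deadline.

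Try the six mated pairs first, since partners usually graze within a few metres of each other. Plot their estimated separation against the time to the nearest real fix. If it climbs towards 20 m, limit interpolation to gaps below that point for all birds. Finally, repeat at 10 and 30 m. If your conclusions change, or even mates often appear apart, report membership of the same feeding flock instead.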